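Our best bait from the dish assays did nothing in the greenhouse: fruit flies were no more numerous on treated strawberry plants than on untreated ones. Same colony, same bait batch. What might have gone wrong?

Most likely the bait holds flies that stumble on it but doesn't draw them from a distance. A dish rewards taste and short-range cues, whereas a greenhouse requires an odour that carries. If so, it needs a volatile lure, such as fermenting yeast, or closer droplet spacing.

Next I'd suspect competition from ripe strawberries, which you can check by stripping fruit from some plants. The bait may also dry within hours on leaves, calling for larger drops, a humectant such as glycerol, or reapplication. Finally, plant counts can miss flies that feed briefly and leave, or die if there's insecticide in it. Film the drops or put trays underneath, space treatments a few metres apart, and count early or late, as midday heat suppresses activity.

To separate these, release flies starved overnight with water among traps holding fresh bait, bait aged a day in the greenhouse, water, or a yeast and sugar ferment. Use at least four of each for 24 hours, with and without fruit nearby.

If only the ferment catches, your bait lacks range. Fresh beating aged means it deteriorates, and catching only without fruit means competition. Good catches throughout implicate your plant counts, while empty traps point to the flies or conditions. If range is the problem, rescreen your runners-up in large cages with fruit present.

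If your dish assays scored visits or contact against a water drop, they may also have flattered the bait, since flies can favour even plain agar over water. Before rescreening, pair the bait with a same-sized agar drop, and agar with water, to see how much of the response a foodless droplet gets.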